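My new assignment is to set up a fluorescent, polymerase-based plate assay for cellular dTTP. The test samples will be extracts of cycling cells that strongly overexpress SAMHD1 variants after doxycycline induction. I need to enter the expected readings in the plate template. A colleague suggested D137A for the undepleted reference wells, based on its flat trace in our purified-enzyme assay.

That flat trace may not carry over to cells. D137A has faulty allosteric regulation but an intact catalytic site, and with overexpression I should expect dTTP between vector and wild type, whichever instrument reads it. Using it as the reference could understate every other variant's depletion.

I will put equally expressed D207N, a catalytic mutant, in those wells and check that it matches induced empty vector. Since labs report differing results and our system is untested, I will measure (vector − D137A) / (vector − wild type) across separate inductions. Values reliably above zero will indicate residual depletion.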